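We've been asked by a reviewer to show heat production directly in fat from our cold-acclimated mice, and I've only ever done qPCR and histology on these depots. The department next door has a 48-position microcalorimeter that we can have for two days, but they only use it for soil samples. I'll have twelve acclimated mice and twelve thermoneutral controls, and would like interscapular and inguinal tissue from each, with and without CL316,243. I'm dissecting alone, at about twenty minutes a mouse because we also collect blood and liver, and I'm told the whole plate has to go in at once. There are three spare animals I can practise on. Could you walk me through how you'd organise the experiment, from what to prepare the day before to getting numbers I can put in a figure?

I'd do four runs of six mice, two runs a day, with three from each group per run. That limits the wait to about two hours, and both depots keep their basal heat output for up to six in nutrient-containing DMEM at 37°C. Each run needs 24 sample positions. Check how many are usable, since some 48-position instruments reserve 16 as references, and fill any extras with medium blanks and duplicates.

Use the spare mice beforehand, borrowing a few instrument hours if possible, to check piece size, the CL316,243 response, and fresh tissue against tissue held for two hours. Compare basal heat per milligram, since a strong drug response can hide a depressed baseline. If holding weakens either, recruit someone to handle blood and liver.

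Have the instrument set to 37°C at least a day ahead, as soil work usually runs cooler. The day before, clean and sterilise the vials, label tubes, set up a water bath, and prepare drug aliquots and bicarbonate-free DMEM with 25 mM glucose, 2 mM stabilised glutamine, 25 mM HEPES and 2% fatty-acid-free BSA, pH 7.4.

For each run:

- Alternate the groups, keeping mice at their housing temperature until culling, because controls activate brown fat quickly in a cool room.
- Put the depots straight into medium at 37°C, cut into a few pieces, and record collection times. Keep them off ice, which lowers basal heat even after rewarming and can exaggerate brown fat's fold response.
- After the last mouse, remove white fat from the interscapular depot and the lymph node from the inguinal. Cut matched pairs, starting around 5 to 10 mg and 20 to 40 mg respectively, going larger if the signal is weak. Always sample the same inguinal region, since browning is patchy.
- Blot, weigh and place in fresh medium to the same total volume, leaving air above. Add vehicle or 1 µM CL316,243 just before sealing.
- Allow about an hour for equilibration, then record for two hours. Dissect the next batch meanwhile.

Average the same stable hour in every run, subtract blanks and express as µW/mg. Plot each depot separately, joining each mouse's vehicle and drug values, and fit housing, drug, their interaction and run, with mouse as a random effect. Weigh whole depots and freeze the rinsed pieces for protein or DNA too, because lipid loss alone raises heat per milligram.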